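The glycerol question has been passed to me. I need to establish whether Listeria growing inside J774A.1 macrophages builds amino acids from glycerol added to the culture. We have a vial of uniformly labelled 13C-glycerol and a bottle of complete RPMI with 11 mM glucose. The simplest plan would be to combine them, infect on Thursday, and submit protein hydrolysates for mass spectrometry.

That bottle's 11 mM glucose is what matters. In these infections, a mere 2.5 mM leaves both partners' amino acids without glycerol label, although Listeria can use glycerol. I would be inviting a false negative.

I'll give the cells three days with glucose, then move them into glucose-free RPMI with 20 mM [U-13C3]glycerol immediately before infecting. Harvesting after six glucose-free hours gives clear labelling. Deprivation can hurt the macrophages, so I'll track their viability. I'll measure bacterial and host protein separately and write this up as glycerol use during glucose deprivation.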